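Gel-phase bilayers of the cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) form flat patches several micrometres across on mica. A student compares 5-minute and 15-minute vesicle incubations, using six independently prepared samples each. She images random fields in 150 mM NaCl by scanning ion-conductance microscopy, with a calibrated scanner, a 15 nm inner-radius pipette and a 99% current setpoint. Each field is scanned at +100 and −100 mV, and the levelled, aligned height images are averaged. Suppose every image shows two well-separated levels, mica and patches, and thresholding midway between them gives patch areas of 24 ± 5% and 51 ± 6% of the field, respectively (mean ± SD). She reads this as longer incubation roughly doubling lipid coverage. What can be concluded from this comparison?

The quantity compared is the fraction of each field occupied by patches, so an artefact matters only if it moves patch boundaries or assigns regions to the wrong level.

Surface charge is the first candidate. DPTAP is positive and mica is negative, and ion-conductance microscopy can register that contrast as a bias-dependent height offset. At 150 mM NaCl the Debye length is about 0.8 nm, small beside the pipette radius, although offsets can still be appreciable relative to a bilayer's thickness. Averaging opposite biases should reduce them, without necessarily cancelling them. However, every image shows two well-separated levels, and a midway threshold selects essentially the same regions whether the apparent step is too large or too small. A residual offset would affect a thickness measurement but leave the area nearly unchanged.

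Lateral resolution is the next candidate, since shorter incubation could give smaller patches with proportionally more edge. Resolution should be roughly three pipette radii, or 45 nm. Even displacing the whole boundary of a 3 µm patch by that distance changes its area by only about 6% of its value, and midway thresholding should do better. This cannot produce a twofold difference.

Disturbance by the probe is also an unlikely explanation. A 99% setpoint keeps the pipette off the surface, gel-phase patches have little mobility, and both groups are imaged identically. Stacked bilayers would break the link between area and lipid amount, but would appear as an additional height level, and none is seen.

Sampling remains. Fields were chosen randomly, and the six independent preparations per group give a standard error for the difference of √(5²/6 + 6²/6), or about 3.2 percentage points. The increase is therefore 27 points, with a 95% confidence interval of roughly 20 to 34. The ratio is 2.1, with an interval of roughly 1.7 to 2.6.

The student's reading is supported as it stands. Under these conditions, extending incubation from 5 to 15 minutes roughly doubles the area of mica covered by DPTAP bilayer.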